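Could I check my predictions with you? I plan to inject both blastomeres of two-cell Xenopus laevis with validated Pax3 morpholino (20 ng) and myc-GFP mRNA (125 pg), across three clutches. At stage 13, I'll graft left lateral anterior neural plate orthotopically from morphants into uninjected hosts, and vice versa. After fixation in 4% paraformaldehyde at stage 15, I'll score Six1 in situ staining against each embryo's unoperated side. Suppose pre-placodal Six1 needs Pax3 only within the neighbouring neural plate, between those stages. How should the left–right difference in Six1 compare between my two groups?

I'll start with what each unoperated side represents. In an uninjected host, the right side has normal Pax3 and should show normal Six1. In a morphant host, both blastomeres were injected, so the right side should show reduced Six1. The two groups therefore start from different baselines.

On your hypothesis, a morphant graft deprives the adjacent normal ectoderm of a Pax3-dependent signal. A normal graft restores that signal to morphant ectoderm, which can respond because it needs no Pax3 of its own.

Could surgery itself disturb Six1? It could, but these grafts generally heal within roughly an hour, and both groups receive the same wound. Damage should push both differences in the same direction, so it would not readily create opposite effects. It would have to be severe enough to cancel the rescue, which seems unlikely in well-healed embryos. Uninjected-to-uninjected grafts would measure that contribution.

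I also wonder about time, since stages 13 to 15 span only about three hours at room temperature. Existing Six1 transcripts could soften the loss, and healing could delay the rescue. But you place the requirement within this window, and a few hours allows new transcription, so I would expect partial effects with unchanged directions.

I therefore predict left–right differences of opposite sign. Morphant grafts in uninjected hosts should give weaker Six1 on the left than on the right, while uninjected grafts in morphant hosts should give stronger Six1 on the left. Both changes should lie beside the graft, whose boundary GFP marks, and their sizes need not match.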